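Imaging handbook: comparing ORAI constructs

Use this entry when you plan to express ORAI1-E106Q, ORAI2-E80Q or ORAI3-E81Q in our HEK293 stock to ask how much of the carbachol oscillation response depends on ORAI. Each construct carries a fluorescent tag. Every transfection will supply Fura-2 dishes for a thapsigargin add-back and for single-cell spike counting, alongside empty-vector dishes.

1. Use the add-back only to assess maximal store-operated entry. All three mutants flatten it while only partly inhibiting oscillations, with E106Q inhibiting them least.
2. Stimulate with 10 µM carbachol in 2 mM Ca2+. Most vector cells must oscillate for inhibition to be measurable.
3. Record vector and tag-positive mutant cells for 15 minutes, each with and without 5 µM Gd3+. This is the essential step, because it shows what zero entry looks like in the assay behind your conclusion. ORAI1/2/3 triple knockouts also run down and can provide that reference.
4. Avoid substitutes. At 1 mM, Gd3+ also prevents Ca2+ extrusion, so spiking continues without entry. An ORAI1 single knockout retains ORAI2 and ORAI3, and its effect on oscillations is disputed.
5. Check for a first spike in every group and rundown in Gd3+-treated vector cells. These confirm responsive cells and a working blocker, so troubleshoot if either is missing.
6. Compare late spikes, since these depend on entry. Log partial block if Gd3+ reduces them in mutant cells. Log functionally complete block under these conditions if the mutant matches treated vector cells and Gd3+ does nothing further.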